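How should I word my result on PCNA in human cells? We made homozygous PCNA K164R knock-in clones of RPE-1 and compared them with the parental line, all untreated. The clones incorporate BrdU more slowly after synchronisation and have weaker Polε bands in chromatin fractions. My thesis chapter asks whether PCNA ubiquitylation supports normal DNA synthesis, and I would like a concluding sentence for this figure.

A K164R phenotype combines the effects of losing modification with any harm the substitution does to PCNA itself. In fission yeast, that harm probably dominates both of your readouts. Deleting the ubiquitin ligase Rad18 barely changes bulk progression, and bound Polε does not detectably fall without Rad18 or the SUMO ligase Pli1.

For now, write, "K164R impairs replication in these cells, possibly by partly compromising PCNA function." Even "suggests a role for ubiquitylation" goes too far.

Next, compare parental, RAD18-knockout, K164R and double-mutant cells, separating S-phase entry from progression. Assign a defect to ubiquitylation only when both single mutants show it and combining them adds nothing. Report K164R-only defects as allele effects. Check residual ubiquitylation in denaturing lysates and test SUMOylation separately, since one knockout cannot exclude other ligases or modifications.

Normal bulk BrdU in the knockout would not end the story. Fission yeast rad18Δ has delayed late regions, less loaded PCNA and more single-stranded gaps, so examine those at equal overall replication. The evidence across labs is mixed, and your controls must establish whether this carries over to RPE-1.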